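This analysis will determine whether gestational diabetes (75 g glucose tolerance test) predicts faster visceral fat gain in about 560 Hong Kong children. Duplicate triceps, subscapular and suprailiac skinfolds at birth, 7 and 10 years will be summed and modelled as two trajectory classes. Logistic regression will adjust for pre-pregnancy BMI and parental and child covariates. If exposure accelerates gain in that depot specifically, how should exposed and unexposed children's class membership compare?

The prediction depends on which tissue the calipers capture. A skinfold is a double layer of skin and subcutaneous fat. Visceral fat lies inside the abdominal wall, around the organs, and cannot be pinched at any site. Subscapular and suprailiac folds are truncal, but they are just as subcutaneous as the triceps fold. The classes will therefore describe subcutaneous fat trajectories, however precisely the duplicates agree.

Skinfolds might still serve as a proxy, since children with more subcutaneous fat tend to have more visceral fat. That correlation largely reflects overall adiposity, however. For it to rescue this analysis, exposure would have to increase subcutaneous fat along with visceral fat, whereas the stated hypothesis is an effect on the visceral depot specifically. Extra visceral fat does not itself thicken a skinfold, and adjustment for maternal BMI or child covariates cannot recover an unmeasured compartment.

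Gestational diabetes can also increase subcutaneous fat at birth and may be associated with general adiposity later. This could put more exposed children in the higher class, but it would be a separate effect and could occur without any preferential visceral gain.

If exposure accelerates only visceral gain, exposed and unexposed children should have about the same class membership, with an adjusted odds ratio near one. A null result would therefore not refute the hypothesis, and a positive result would not confirm it. The analysis can be reported as a test of gestational diabetes against subcutaneous adiposity trajectories. Testing visceral gain requires repeated measurement of that depot, ideally by abdominal MRI, or by ultrasound or DXA estimates validated in children. Imaging at one follow-up could establish a difference in visceral fat at that age, although not its rate of gain, and waist circumference would be only a rough supplement because it includes both depots.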